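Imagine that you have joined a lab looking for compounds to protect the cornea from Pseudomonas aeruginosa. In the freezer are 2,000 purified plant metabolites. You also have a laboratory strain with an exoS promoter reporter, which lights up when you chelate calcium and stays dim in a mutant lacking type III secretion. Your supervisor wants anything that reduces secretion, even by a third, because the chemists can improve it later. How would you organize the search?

Most of us would read the light first and run secretion gels on the dim wells. The trouble is that a compound then has to change transcription before anyone looks at its effect on secretion. Those two are linked by feedback, and feedback need not be proportional. In Yersinia, it seems to take a block of around 70% to lower expression, so you can lose half the secretion and still have a bright well. Would a gentler cutoff save you? It won't if the light never moved.

Now, that number comes from very few compounds, and Pseudomonas has its own circuit, which works through export of ExsE. So calibrate first. Titrate known inhibitors, include a partial one, and plot each readout against secreted protein on gels. Your dim mutant tells you only that you can see total failure. If the light follows partial inhibition, go ahead and use it.

If it doesn't, here is the decision that matters most: measure secretion for all 2,000 compounds. Induce with compound present, spin down the cells, and assay the supernatant, perhaps with an ExoS immunoassay. Adjust for cell density. Subtract the mutant's signal from both the compound and vehicle signals, divide the first by the second, and take that ratio away from one. That is your inhibition. Let replicate noise set the cutoff, aim to see about 30%, and keep repeatable hits however brightly they glow.

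Next, throw out compounds that poison the bacteria or disturb detection, and confirm on gels, looking at translocators alongside effectors. Then use expression to sort the survivors. If a hit dims the reporter, retest it with secretion switched off, using an exsA deletion to check that a further drop is visible. Continued dimming suggests an effect on expression, so check unrelated genes too.

Last, test delivery into corneal cells and watch their health. Anything that blocks only delivery will escape your broth assays, and to find it you would have to start with cells.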